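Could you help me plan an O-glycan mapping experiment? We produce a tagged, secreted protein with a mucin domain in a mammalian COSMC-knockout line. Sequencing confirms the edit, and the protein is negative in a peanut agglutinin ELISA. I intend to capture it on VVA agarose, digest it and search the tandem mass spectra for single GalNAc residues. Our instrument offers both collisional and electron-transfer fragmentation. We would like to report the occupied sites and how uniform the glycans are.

The main change is to search for core 1 from the outset. Your cells lack a chaperone but still encode the synthase, and MS can reveal minor Gal-GalNAc in ELISA-negative material. Ignoring it would exaggerate uniformity. The evidence is limited and inconsistent across labs, so treat this as something to test in your preparation.

First, purify through the tag or use Jacalin, which binds both glycans. VVA favors Tn and can conceal core 1.

Next, specify variable Hex1HexNAc1 (+365.1322 Da) alongside HexNAc (+203.0794 Da) on serine and threonine, in any combination up to full occupancy. Add sialylated versions (+291.0954 Da per NeuAc) if you see m/z 274.092 or 292.103.

Then confirm candidates by their m/z 366.140 fragment and a precursor 162.0528 Da heavier than the all-Tn form. Localize them by electron transfer, flagging uncertain sites.

Finally, look for leftover hexose increments, including in an intact spectrum if you have one, and present proportions as approximate. If your application cannot tolerate core 1, disrupt C1GALT1 itself and analyze the new product.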